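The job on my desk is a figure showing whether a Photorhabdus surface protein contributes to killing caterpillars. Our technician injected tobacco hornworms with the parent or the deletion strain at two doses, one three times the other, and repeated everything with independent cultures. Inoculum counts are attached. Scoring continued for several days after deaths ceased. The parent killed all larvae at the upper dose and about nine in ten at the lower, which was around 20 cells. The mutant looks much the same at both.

With an insect pathogen this potent, I would hesitate over a negative result if every tested dose had killed all the parent-infected animals. Under those conditions, a slightly defective strain can still win every time. But our lower dose left about a tenth alive, so the comparison already reaches the range where a modest defect can surface. I see no reason to request more dilutions, and the ordinary analysis can proceed.

1. I will verify the delivered doses from the attached counts. They should match between strains within each run, because small differences matter near the threshold for killing.

2. I will note that chance failure to receive a cell cannot explain the survivors. For a Poisson mean of 20, the uninfected fraction is exp(−20), which is effectively zero.

3. I will enter each death time and treat larvae alive at the last inspection as censored. The extended scoring means that late deaths should already be captured.

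4. I will plot Kaplan–Meier curves in two panels, one per dose, after checking that the independent runs tell a consistent story. Combining doses could blur an effect confined to the lower one.

5. I will compare the mutant with its concurrent parent by log-rank test at each dose, stratifying by run. Beside each panel I will put median time to death and final survival, with confidence intervals.

6. I will word the legend according to those tests. Attenuation in both panels would suggest a larger contribution, and attenuation only in the lower panel a smaller one. Either would merit complementation. If neither test shows a difference, the legend will say that none was detected at either dose, including one that some larvae survived.

That would be a sound negative result for injected hornworms, within the precision of our sample. It would leave other routes of infection open.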